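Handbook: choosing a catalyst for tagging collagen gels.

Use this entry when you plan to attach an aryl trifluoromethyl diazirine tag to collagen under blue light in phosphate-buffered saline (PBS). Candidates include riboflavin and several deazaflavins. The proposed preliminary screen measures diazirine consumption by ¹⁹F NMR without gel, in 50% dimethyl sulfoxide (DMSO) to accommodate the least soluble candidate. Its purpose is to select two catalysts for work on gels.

1. Use PBS with only stock carryover, about 2% DMSO, wherever everything dissolves. One deazaflavin completes diazirine activation in roughly 5 minutes in PBS but has not quite finished by 15 in 50% DMSO. Riboflavin and other deazaflavins may or may not share this handicap, and any that do would be underrated.

2. If you need the shared solvent, first run each catalyst that dissolves in both media for 1, 2, 5 and 15 minutes in each. A single late reading can conceal a difference.

3. Measure the remaining diazirine against an internal standard and a dark control for each medium. This isolates the loss caused by light.

4. Shorten the exposure if both reactions are complete at 1 minute, because two finished reactions reveal nothing about relative speed.

5. Retain the shared solvent where the curves agree below full conversion. If either runs ahead, benchmark that catalyst in PBS, since the gels will sit in buffer.

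6. Test the two leaders on collagen, because consumed tag is not necessarily attached tag. Adopt the one that labels the gel better.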